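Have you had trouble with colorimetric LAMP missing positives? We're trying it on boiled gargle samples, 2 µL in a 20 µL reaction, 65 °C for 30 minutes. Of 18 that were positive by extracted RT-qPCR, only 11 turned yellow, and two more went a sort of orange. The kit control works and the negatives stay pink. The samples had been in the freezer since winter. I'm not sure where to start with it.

Missed weak positives are a well-known limitation of direct colorimetric LAMP, so start by lining up your 18 results against their Cts. Detection often falls away around Ct 30, sometimes earlier with crude samples. The likely causes, in order, are these:

- There is too little RNA. Extraction concentrates it, whereas you're adding just 2 µL of gargle. If the misses have high Cts, read again at 40 minutes and try 40 mM guanidine hydrochloride, watching the negatives for false positives.
- The RNA has degraded, especially if stored at −20 °C or thawed repeatedly. Re-extract the misses and repeat the RT-qPCR to see whether the Cts have risen. For new samples, heat promptly with TCEP and EDTA using a LAMP-compatible recipe, and store at −80 °C.
- The gargle is buffering the color change or inhibiting amplification, which could explain the oranges. Spike control RNA near the detection limit into reactions containing negative gargle or water. If only gargle fails, try 1 µL or a 1:5 dilution.

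Run the seven non-yellow samples neat, diluted and freshly extracted. Adding a fluorescent LAMP dye will reveal any amplification without a color change. Count orange as inconclusive, and keep finished tubes closed to avoid contamination. If only extracts work, add a bead concentration step or use RT-qPCR for weak samples.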